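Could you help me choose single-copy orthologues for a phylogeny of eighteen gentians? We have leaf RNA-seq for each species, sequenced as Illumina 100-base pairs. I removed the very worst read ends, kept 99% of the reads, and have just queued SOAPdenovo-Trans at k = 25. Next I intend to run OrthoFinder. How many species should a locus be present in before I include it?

Rebuild the assemblies before choosing that cutoff. With such lightly cleaned input, SOAPdenovo-Trans at k = 25 can miss about half the conserved genes it would otherwise recover. Those gaps accumulate across species, leaving few shared loci.

1. Pass each species' raw reads through Rcorrector.
2. Clip adapters in Trimmomatic, then apply `SLIDINGWINDOW:4:15 MINLEN:30`. This is the crucial change, and it is worth sacrificing around a quarter of your reads.
3. For two pilot species, assemble the cleaned reads at k = 25, at k = 21 and with multiple k-mers. The last two can equal or surpass Trinity's completeness, though multiple k-mers may cost contiguity and accuracy.
4. Run Trinity on the pilots too, using corrected, lightly trimmed reads, which suit it slightly better. It is the safer default if you can change programs.
5. Score these and your original assemblies for BUSCO genes, complete open reading frames and reads mapping back. Rankings vary between datasets, so let your gentians decide.

Apply the winning workflow to all eighteen, run OrthoFinder, and then see how many loci each occupancy cutoff retains.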